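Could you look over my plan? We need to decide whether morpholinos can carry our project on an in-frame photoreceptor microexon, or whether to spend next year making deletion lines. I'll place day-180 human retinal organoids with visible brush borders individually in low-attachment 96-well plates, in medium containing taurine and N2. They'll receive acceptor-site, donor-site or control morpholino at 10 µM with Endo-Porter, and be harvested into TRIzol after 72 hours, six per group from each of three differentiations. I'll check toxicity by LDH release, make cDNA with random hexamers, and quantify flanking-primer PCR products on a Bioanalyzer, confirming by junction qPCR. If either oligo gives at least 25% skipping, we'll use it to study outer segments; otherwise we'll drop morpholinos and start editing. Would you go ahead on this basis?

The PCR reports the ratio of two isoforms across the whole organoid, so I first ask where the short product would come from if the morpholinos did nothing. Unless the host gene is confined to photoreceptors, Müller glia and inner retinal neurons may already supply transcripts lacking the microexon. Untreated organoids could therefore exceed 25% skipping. The control oligo reveals that baseline, so skipping can be counted above it.

What would a low value mean? Your stopping rule assumes that the effect is near its maximum at 72 hours. That feels safe because Endo-Porter acts quickly in monolayers, where skipping generally peaks within a week. Yet day-180 organoids are dense, largely nondividing tissue, where entry and replacement of existing mRNA could be slow and the oligo could persist.

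Reasoning cannot say how slow. It has been found experimentally in these organoids, on a narrow evidence base, that skipping after one 10 µM dose can start weak and keep climbing for a month, and that weekly dosing raises it further. You risk spending a year on editing because you harvested a working oligo too soon.

I would compare single and weekly 10 µM doses, harvesting at one, two and four weeks with matched controls. Drop morpholinos only if neither oligo reaches 25% above baseline at four weeks and skipping has stopped rising.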